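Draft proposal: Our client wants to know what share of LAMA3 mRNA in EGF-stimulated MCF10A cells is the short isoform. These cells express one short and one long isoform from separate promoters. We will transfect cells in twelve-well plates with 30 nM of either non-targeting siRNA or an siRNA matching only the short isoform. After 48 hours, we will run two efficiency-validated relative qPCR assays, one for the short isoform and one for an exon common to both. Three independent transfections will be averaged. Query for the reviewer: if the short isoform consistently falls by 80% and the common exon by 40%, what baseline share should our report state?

If the long isoform stays constant, we can divide the 40% fall by the 80% fall and get a short share of one half. Incomplete transfection is already included in that ratio. We also compare each assay only with itself, so validated efficiencies are enough and we need no absolute standards. The non-targeting control accounts for general transfection stress.

What we have not measured is whether the long isoform does stay constant. Sequence specificity prevents direct cleavage, but the short isoform encodes part of laminin-332, which these cells deposit and adhere to. Depleting it for 48 hours could alter signalling to the other promoter, as could an off-target effect. The arithmetic is sensitive to this. A 20% rise in the long transcript would make the same results mean a 60% short share, while a 20% fall would make them mean 33%. Three transfections would reproduce either bias faithfully.

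We should also consider where the siRNA cuts. With separate promoters, the unique sequence lies at the 5′ end and the shared exon downstream. Cleavage fragments usually disappear quickly, but any that lingered would still register in the common assay and make us underestimate the short share. Showing that the long isoform was unchanged would leave that possibility open.

Both uncertainties come from perturbing the cells, whereas the client wants the baseline. We already have assays for the short and total transcripts, and counting their copies directly would remove both.

We should not state 50% as measured, since it is plausible but risks bias from the knockdown itself. Run the two assays by reverse-transcription digital PCR on random-primed cDNA from untransfected, EGF-stimulated cells, and report short copies divided by common-exon copies as the baseline share.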